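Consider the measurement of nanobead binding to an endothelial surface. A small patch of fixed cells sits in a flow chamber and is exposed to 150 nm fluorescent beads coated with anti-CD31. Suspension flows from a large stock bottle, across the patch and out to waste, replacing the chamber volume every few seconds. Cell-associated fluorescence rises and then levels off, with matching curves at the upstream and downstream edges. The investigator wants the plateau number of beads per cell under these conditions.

Before interpreting a binding plateau, ask whether the supply of usable beads could have failed. In a closed tube, loading can stop at about half of capacity while most beads remain free, possibly because a small, strongly binding fraction has been consumed. Such experiments call for repeated incubations with fresh beads.

In this chamber, however, the suspension passes over the cells once and is continually replaced from stock. Cells meet the same mixture of beads at the end as at the start, and the agreement between the two edges indicates that it is not being exhausted along the way. Separate reloading rounds are unnecessary, and the ordinary analysis applies.

1. Subtract the fluorescence of a cell-free area at each time point to remove the contribution of suspended beads.
2. Subtract the similarly corrected signal of antigen-negative cells perfused for the same time, because nonspecific binding accumulates during exposure.
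3. Divide the remaining signal per cell by the signal per bead, calibrated with the same optical settings and within the detector's linear range.
4. Fit b(t) = A(1 − exp(−kt)) by nonlinear least squares. Here b is beads per cell, t is time since the beads arrived, A is the plateau and k is the observed rate constant.
5. Check that the residuals show no trend and that recording continued well beyond 3/k, when the model reaches about 95% of its final value.
6. Report A with its variation between independent chambers, stating bead concentration, flow rate, temperature and fixation method.

The fitted A is the requested plateau loading. It need not match the number of spheres that could be packed onto the cell, since antigen availability also matters and geometric estimates are only rough ceilings. A shortfall against such an estimate is no reason to adjust the result.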